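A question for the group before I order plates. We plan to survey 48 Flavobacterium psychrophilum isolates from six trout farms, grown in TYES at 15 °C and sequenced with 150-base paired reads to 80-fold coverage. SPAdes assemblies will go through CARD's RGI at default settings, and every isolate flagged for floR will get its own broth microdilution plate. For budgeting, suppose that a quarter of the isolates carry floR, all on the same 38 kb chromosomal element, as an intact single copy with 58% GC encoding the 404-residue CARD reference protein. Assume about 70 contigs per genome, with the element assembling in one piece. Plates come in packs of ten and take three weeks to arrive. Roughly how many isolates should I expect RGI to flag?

A quarter of 48 is twelve carriers, so I am looking for anything that would make RGI miss them. Assembly seems safe, since coverage is ample and the element is in one piece. CARD leans towards clinical bacteria, and its cutoffs can miss divergent genes from fish pathogens, but your protein is the reference itself. Native efflux proteins are unlikely to inflate the floR count, because the defaults report only Perfect and Strict hits.

The less obvious step comes before the comparison. RGI searches proteins predicted by Prodigal, which normally learns what coding sequence looks like from the genome it is given. That works best when genes share a composition, whereas F. psychrophilum is typically about 32% GC and your floR is 58%. The gene could score poorly under the host model, and an uncalled gene never reaches the database search. Since all carriers share the element and a similar background, they would probably succeed or fail together.

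Is that enough to predict failure? Prodigal also weighs length, and gives long open reading frames credit even when their composition is atypical. Stop codons arise frequently by chance in AT-rich DNA, so 404 uninterrupted codons are strong evidence of a gene under that very model. A short foreign gene would worry me more. A slightly misplaced start could cost the Perfect label while still leaving a Strict hit. Omission or severe truncation remains a risk, but I would not make it the forecast.

I expect about twelve flagged isolates, with moderate confidence, so order two packs now. When the assemblies arrive, search them directly for floR with tblastn, which takes minutes and bypasses gene prediction, so that any carrier RGI overlooks still gets its plate.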